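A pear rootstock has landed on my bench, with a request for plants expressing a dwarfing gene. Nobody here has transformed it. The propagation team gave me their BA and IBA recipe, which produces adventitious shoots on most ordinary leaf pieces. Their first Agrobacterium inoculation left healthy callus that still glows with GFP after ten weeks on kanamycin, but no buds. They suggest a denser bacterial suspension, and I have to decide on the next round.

The lasting glow tells me that transformed cells are present. More bacteria could add necrosis without making those cells form shoots. The recipe was chosen on uninfected leaves, and its hormones may not suit infected tissue under selection.

I will screen media on inoculated leaves with kanamycin present, and I must vary which auxin I use, because IAA can work where more IBA does not. I will try each at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L across several BA levels, since a narrow response could fall between coarser doses. The team's recipe will be my control. Every group keeps its own hormones from preculture until shoots form.

To have a 95% chance of seeing a 2% event, I need about 150 explants per combination, spread over at least four plates and several infections. My score will be independent fluorescent shoots divided by explants inoculated, with rooted plants confirmed molecularly afterward.

The case for IAA, near 0.4 mg/L with 2.5 mg/L BA, is thin and comes from grapevine. Only my own screen can tell me what this pear needs.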